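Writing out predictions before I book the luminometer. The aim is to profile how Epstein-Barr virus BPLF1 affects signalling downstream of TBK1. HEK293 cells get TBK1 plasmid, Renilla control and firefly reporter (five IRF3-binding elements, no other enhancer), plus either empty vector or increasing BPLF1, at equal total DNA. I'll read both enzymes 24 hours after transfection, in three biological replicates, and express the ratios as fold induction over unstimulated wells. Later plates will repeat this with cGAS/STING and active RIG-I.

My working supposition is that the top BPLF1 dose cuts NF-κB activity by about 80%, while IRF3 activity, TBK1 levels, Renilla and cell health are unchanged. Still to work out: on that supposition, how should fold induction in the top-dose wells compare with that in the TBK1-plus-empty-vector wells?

I'll start with what drives the firefly signal. Overexpressed TBK1 phosphorylates IRF3, which dimerises, enters the nucleus and binds the five elements in the reporter. TBK1 can also activate NF-κB, so I need to ask whether losing 80% of that activity could pull the signal down and mimic IRF3 inhibition.

That would be a real concern with the intact interferon-β promoter, where NF-κB and IRF3 cooperate at neighbouring sites. This construct has no other enhancer, so NF-κB would have to act through a cryptic backbone site or indirectly, perhaps by boosting secreted interferon that feeds back on ISRE-like elements. To lower the signal by even a quarter, those routes would need to supply roughly 30% of the output and depend entirely on NF-κB. That seems unlikely with TBK1 driving IRF3 directly onto five sites. Any crosstalk that works by changing IRF3 activity itself is already excluded by my supposition.

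I also wonder about the normalisation, since a viral deubiquitinase could alter the control enzyme or the amount of TBK1. But I have supposed that Renilla, TBK1 and cell health are all unchanged, and total DNA is matched. As long as both conditions are divided by the same unstimulated baseline, nothing in the arithmetic separates them.

So I predict that the top-dose wells will show about the same fold induction as TBK1 plus empty vector, around 100% of that value within replicate scatter, with both well above unstimulated wells and a flat response across BPLF1 doses. The 80% fall in NF-κB activity would be essentially invisible on this plate, and seeing it would take a separate κB-driven reporter.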